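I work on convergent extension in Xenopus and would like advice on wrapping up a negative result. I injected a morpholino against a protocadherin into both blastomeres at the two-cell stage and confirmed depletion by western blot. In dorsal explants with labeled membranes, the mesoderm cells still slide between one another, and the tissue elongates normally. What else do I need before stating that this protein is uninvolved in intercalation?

You need explants in which depleted cells meet untreated ones. Adhesion can steer intercalation through differences between neighbors, and depletion throughout the embryo may leave competing contacts evenly matched.

1. Inject the same morpholino with a lineage tracer into one dorsal blastomere at a later cleavage stage, aiming for small patches.
2. Film exchanges and record which participants and adjacent cells carry tracer.
3. Analyze events separately according to whether depleted cells are separating, coming together, or flanking the group, and whether one or both of each pair are affected. This is essential, since overall elongation or a pooled rate can hide a position-specific failure.
4. When control events have resolved, classify each as unexchanged, stalled at a vertex, completed, or missorted. Divide defective events by scored events per class.
5. Compare with untreated groups in the same explant, uniformly depleted explants, and control-morpholino patches.

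The precedent is from fly retina, so treat this as an open question in frogs. Until you test it, claim only that intercalation tolerates uniform depletion.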